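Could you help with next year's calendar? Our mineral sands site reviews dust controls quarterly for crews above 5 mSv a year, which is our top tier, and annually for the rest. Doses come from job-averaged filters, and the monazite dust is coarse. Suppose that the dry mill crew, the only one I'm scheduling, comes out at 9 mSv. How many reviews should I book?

Book by the air figure, for this reason. You are inferring what people inhale from samples of their surroundings, and that can run low, probably through missed coarse particles, uneven exposure and harder breathing than assumed. In heavily exposed mineral sands workers, urine or lung measurements can imply three to four times as much thorium, which is why their individual doses need checking.

But an underestimate spoils a classification only when the true value lies across a boundary. Your crew would already be in the highest tier, and 27 or 36 mSv would land in the same one. No further measurement is needed to settle this calendar. Schedule four reviews, three months apart.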